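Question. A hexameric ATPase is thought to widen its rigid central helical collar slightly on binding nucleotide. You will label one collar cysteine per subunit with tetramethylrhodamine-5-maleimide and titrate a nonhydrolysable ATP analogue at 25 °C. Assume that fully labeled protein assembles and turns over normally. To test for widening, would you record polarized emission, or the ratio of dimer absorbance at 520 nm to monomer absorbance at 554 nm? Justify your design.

Model answer. The usual concern, that six bulky labels will disable the enzyme, is met by its normal assembly and turnover.

More important is that one readout depends on the mutual orientation of probes fastened closely to a stiff support. In any such arrangement, a small expansion has competing effects: it lengthens the gap, but it may also free the probes to rotate into contact. The signal can move either way.

The collar could hold these short-tethered rhodamines at angles that prevent stacking, then let them stack as it loosens. Dimer absorbance can rise on opening in a tetrameric channel, probably by this route. For an ATPase that is only a suspicion, but if it applies, real widening would be scored as contraction and a correct model rejected.

I would record polarized emission, because transfer between identical dyes (homo-FRET) needs no stacking and weakens with distance. I would prepare protein at 0.05 dye per subunit, where most labeled rings have one dye, and at 0.5, where most have several. Widening should raise the second preparation's anisotropy. The first should remain steady, excluding a direct effect on the dye, and mean lifetimes should agree throughout, excluding a rise caused by quenching. I would not convert anisotropy into distances without modeling dimers and mixed labeling. The absorbance ratio would serve as a state marker, with its direction established on nucleotide-free and saturated enzyme.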